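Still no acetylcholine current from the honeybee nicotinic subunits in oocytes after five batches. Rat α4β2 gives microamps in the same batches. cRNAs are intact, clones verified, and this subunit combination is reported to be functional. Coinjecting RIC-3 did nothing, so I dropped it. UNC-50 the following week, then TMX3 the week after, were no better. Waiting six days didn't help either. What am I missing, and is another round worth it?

My best bet is that you need RIC-3, UNC-50 and TMX3 together, and it sounds as though you've only tried them separately. They help with different steps of folding, assembly and trafficking, so each can look useless while another step still holds the current below detection. This may not hold for every subunit combination, so check it with the comparison below. Rat α4β2 needs none of them, so it only vouches for your oocytes and rig. One more round is worthwhile, with these changes in order of priority:

1. Coinject all three cofactors with the subunits. Use honeybee versions if possible, and match the published isoforms. Start with each cRNA at about 0.1 µg/µl in the final mix and inject 50 nl. Include a group with less RIC-3, since an excess can suppress expression.

2. Check exactly what was expressed for the combination you're following. Some functional "insect" receptors are hybrids containing a vertebrate β2, and splice variants can matter even when your clone is sequence-perfect. If you are choosing between combinations, α1/α8/β1 with the three cofactors is a good reference.

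3. Make sure you could see a small, desensitising current. Keep the oocytes at 16 to 18 °C, record on days three to five at about −80 to −100 mV, and apply 100 µM and then 1 mM acetylcholine by fast perfusion, with several minutes of washing between. Include 0.5 µM atropine so that endogenous muscarinic responses don't mislead you.

In the same batch, compare subunits alone, subunits with all three cofactors, and your bee α subunit with rat β2 plus the cofactors, using about ten oocytes each. Keep rat α4β2 as the control. If the hybrid works but the all-bee receptor doesn't, that α is functional and the trouble is probably assembly with the other bee subunits. If both fail, suspect the α or cofactor constructs, though not every α forms a working hybrid.

If that round is blank, stop repeating it and request the authors' plasmids, as their vector and UTRs may matter. A working hybrid is a usable fallback, but it won't reproduce native pharmacology at sites involving β1.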